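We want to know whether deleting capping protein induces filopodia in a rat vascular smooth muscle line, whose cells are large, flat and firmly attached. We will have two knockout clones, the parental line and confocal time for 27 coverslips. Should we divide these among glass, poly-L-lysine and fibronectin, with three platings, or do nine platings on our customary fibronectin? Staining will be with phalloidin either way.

The nine-plating design stakes a general claim on one mechanical environment. A protrusion appears only when the force driving it exceeds the resistance, so surroundings that add resistance can conceal a real increase in drive. No gain in precision tells you whether that has happened.

Here the drive would come from uncapped actin filaments, and the resistance might come from spreading tightly on fibronectin. Mouse fibroblasts lacking capping protein give grounds for concern. On that coating they accumulate stress fibers and focal adhesions but no additional filopodia, although they make plenty on glass or poly-L-lysine. Raised membrane tension is probably responsible. For smooth muscle this is only a suspicion, since some cell types escape the masking, but yours resemble fibroblasts in their firm attachment. You might report that the deletion does nothing to filopodia when the coating was hiding them.

Take the three-surface design, because a negative result can't be interpreted until adhesiveness has been varied. Seed all three lines sparsely on each surface, with identical serum, and fix gently with prewarmed 4% paraformaldehyde for 20 minutes so that loose cells stay put. Add a vinculin stain, and compare each clone with parental cells on the same surface. If masking operates, you should see enlarged adhesions and few filopodia on fibronectin, with a larger knockout excess of filopodia on the other two.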